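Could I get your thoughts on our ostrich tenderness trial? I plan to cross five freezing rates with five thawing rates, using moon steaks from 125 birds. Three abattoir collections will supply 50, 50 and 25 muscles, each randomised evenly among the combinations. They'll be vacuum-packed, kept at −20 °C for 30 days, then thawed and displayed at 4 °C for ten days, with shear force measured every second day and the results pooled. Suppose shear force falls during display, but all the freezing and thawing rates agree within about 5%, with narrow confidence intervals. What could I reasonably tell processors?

The first consideration is whether collection day could create or conceal a treatment effect. Birds and slaughter conditions will differ, but the 25 combinations receive two, two and one muscle each from the three collections. Any general batch shift therefore falls equally on all treatments. It could add noise, but narrow intervals show that this has not swamped the comparison. Masking would require effects that reverse between collections, which is unlikely. Collection should simply be included as a block, with repeated measurements linked to their bird.

The handling steps also do more than their intended jobs. The vacuum bag slows heat transfer slightly and draws out some drip, but it is common to all groups, and core temperature records will give the rates actually achieved. Thirty days at −20 °C allows ice to recrystallise, which may narrow the initial differences between fast and slow freezing. That is also what happens in commercial storage, so it makes the result relevant to processors.

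Slow thawing gives extra time for proteolysis, and display then ages all the meat, so pooling days could dilute an early difference. However, the extra thawing time is largely spent near or below 0 °C, where tenderisation is slow, and is itself part of the process being compared. A sizeable early effect is unlikely, and plotting the treatments by day would expose one using the data already collected.

Processors could reasonably be told that, over the rates tested, freezing and thawing speed made no practically important difference to shear force in vacuum-packed ostrich moon steaks stored for 30 days at −20 °C, and that shear force fell during subsequent chilled display. Each rate is represented by 25 birds, and the confidence limits should be quoted as the largest plausible difference. Rates can therefore be chosen on cost, throughput, drip loss and hygiene. The trial does not establish equivalence to unfrozen meat or a ten-day shelf life.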